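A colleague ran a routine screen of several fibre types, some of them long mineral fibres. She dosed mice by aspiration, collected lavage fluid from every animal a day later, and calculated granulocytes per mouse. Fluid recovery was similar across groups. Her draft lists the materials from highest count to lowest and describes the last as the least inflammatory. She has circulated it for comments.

The ranking is provisional. Long mineral fibres can badly inflame tissue while yielding modest counts, enough to invert an order. Trapped cells are a possible, untested explanation that similar fluid recovery cannot exclude.

She should repeat the dosing with parallel lavage and histology animals, sampled together. Coded sections from every unlavaged lobe should be graded for infiltrates, early granulomas and interstitial thickening. Positions supported by both readouts can stand. Any fibre combining severe lesions with a modest count should be listed as tied or unresolved, with both findings shown.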